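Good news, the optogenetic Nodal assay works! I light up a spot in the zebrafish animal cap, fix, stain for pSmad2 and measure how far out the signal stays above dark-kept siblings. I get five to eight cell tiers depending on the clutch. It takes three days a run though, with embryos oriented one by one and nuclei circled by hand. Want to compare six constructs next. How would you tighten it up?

Automate the measurement first, since you can validate that on images you already have, then tackle mounting and clutch variation.

1. Segment nuclei on DAPI with Cellpose or StarDist and measure pSmad2 against distance from the spot edge. Check it against a few hand-scored embryos.
2. Cast an agarose array of wells about 0.7 mm wide, so embryos need only a nudge, and image from saved positions.
3. Mark the illuminated cells with a co-injected photoconvertible protein, checking that it survives staining and that conversion doesn't activate Nodal outside the spot.
4. Subtract the dark baseline and report amplitude and half-maximal distance in microns. Your current threshold makes stronger expression look like longer range, which may explain some of that five to eight spread.
5. Before scaling up, check whether illumination raises outer-tier staining without Nodal signalling. Run your construct in embryos lacking the coreceptor (MZoep), with their own dark siblings, and count only increases exceeding their lit-minus-dark difference. Light-activated receptors bypass Oep, so for those use a kinase-dead version, lit and dark.
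6. Split each clutch across all six constructs, or three at a time plus your current one as a reference. Start with eight to ten embryos each in three or four clutches, treating clutch as the replicate block. Keep dark controls for every construct, because leakiness will differ.
7. Match molar mRNA dose, stage and time from light to fixation, then bank embryos in methanol and stain them together in mesh baskets.

The staining will take just as long, but one run can then cover the whole comparison.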